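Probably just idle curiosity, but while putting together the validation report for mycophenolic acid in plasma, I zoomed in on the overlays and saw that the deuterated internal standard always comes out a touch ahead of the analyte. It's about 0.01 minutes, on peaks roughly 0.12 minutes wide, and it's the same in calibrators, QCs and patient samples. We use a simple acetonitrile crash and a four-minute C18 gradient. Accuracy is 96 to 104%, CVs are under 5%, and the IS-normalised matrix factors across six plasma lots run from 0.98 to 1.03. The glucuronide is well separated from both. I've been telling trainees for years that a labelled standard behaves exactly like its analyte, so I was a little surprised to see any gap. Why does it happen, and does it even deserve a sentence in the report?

This is the normal deuterium isotope effect, and nothing is wrong with your method. Bonds from carbon to deuterium are on average slightly shorter and less polarisable than those to hydrogen, so the labelled molecule interacts a little more weakly with C18 and elutes first. The shift tends to grow with the number of deuteriums.

It matters only when the gap exposes analyte and standard to different ion suppression. Yours is 0.6 seconds, about 8% of the peak width, and normalised matrix factors of 0.98 to 1.03 show that the standard is compensating properly.

No further work is needed, though one sentence could save a reviewer's query: "The deuterated internal standard eluted approximately 0.01 min before mycophenolic acid, consistent with a deuterium isotope effect, with no evident impact on matrix compensation (IS-normalised matrix factors 0.98 to 1.03 in six lots)."

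For the trainees, just change "exactly" to "almost exactly", and add that carbon-13 and nitrogen-15 labels generally show no visible shift. Your overlay would make a good teaching slide.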